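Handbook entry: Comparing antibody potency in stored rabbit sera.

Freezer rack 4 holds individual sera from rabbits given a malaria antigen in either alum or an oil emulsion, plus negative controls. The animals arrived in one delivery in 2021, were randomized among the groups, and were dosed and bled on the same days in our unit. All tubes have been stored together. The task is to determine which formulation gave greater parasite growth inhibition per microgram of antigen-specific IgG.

A hasty ranking by total IgG would confuse antibody quantity with quality, so normalize to specific IgG as usual.

1. Check where the groups came from. Potency can shift between separately immunized cohorts, which calls for a fresh comparator. These rabbits were randomized and immunized together, so the stored sera suffice and no new animals are needed.

2. Quantify all samples together against one tag-free antigen. Convert ELISA units to mass using affinity-purified specific IgG, so that both groups share a scale.

3. Titrate each rabbit's purified IgG, balancing groups across plates so that plate differences cannot favor either formulation.

4. Multiply each well's total IgG concentration by that rabbit's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate one EC50 per rabbit, because the animal is the replicate. Report animals that never approach 50% inhibition as lower bounds.

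5. Report the geometric mean EC50 ratio with its confidence interval, and read it as a comparison of the formulations. The interval matters because a nonsignificant difference does not establish equivalence.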